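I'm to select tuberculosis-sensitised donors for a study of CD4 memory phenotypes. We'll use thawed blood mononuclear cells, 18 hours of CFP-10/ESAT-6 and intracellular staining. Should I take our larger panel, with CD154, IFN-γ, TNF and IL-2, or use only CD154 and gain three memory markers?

The second option lets one marker with appreciable background define whom I study. Subtracting a baseline leaves its noise behind, and can't tell me which individual cells recognised antigen. I could enrol unsensitised donors and describe their background cells as tuberculosis memory.

Overnight CD154 alone can greatly overcount sensitised people. Nobody has established why, and labs disagree, so I'll check both readouts on local donors with positive and negative interferon-gamma release assays.

I'll take the larger panel and count CD4 cells making any of the three cytokines. Each donor must exceed their unstimulated well at a false discovery rate of at most 0.01, and reach at least three times its frequency. I'll analyse memory phenotypes only in those who pass both.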